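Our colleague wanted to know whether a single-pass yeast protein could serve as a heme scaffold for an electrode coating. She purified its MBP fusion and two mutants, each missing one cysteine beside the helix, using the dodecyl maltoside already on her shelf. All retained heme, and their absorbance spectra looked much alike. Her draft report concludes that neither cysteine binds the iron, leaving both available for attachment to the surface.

That conclusion is premature. Detergent can pull a cysteine off the iron without freeing heme, making wild type mimic a ligand mutant. She should repeat the purification with fresh Triton X-100, extracting at 1% and continuing at 0.1%, beside a dodecyl maltoside preparation. Paired Soret peaks near 370 and 450 nm would suggest two thiolates, and she should retest the mutants wherever that pattern survives, comparing band shapes. The effect is sparsely documented and may not occur here, but she should check before committing either cysteine to the electrode.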